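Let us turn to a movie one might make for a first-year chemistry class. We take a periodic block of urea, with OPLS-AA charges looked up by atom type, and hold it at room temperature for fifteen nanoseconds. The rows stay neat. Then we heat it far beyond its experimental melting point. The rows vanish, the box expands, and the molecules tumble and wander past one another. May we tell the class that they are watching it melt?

Now, vanishing order in urea can mean something else. If you get your "OPLS-AA" from LigParGen, you really have a different model, whose stronger charges seem to jam the crystal into a dense, disordered solid even at room temperature. But remember where our charges came from. We looked them up by atom type, so that cause is absent. Our lattice lasted until we heated it, and afterward the molecules moved freely. That is a liquid. So yes, take the ordinary reading, label the movie "melting," and show it to the class.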